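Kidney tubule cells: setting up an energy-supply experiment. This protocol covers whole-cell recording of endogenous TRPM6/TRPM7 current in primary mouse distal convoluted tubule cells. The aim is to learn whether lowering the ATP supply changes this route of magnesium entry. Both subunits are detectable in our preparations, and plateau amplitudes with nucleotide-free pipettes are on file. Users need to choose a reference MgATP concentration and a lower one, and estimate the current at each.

1. Estimate each plateau as I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is the filed amplitude and MgATP is in mM. Expect about 90% at 1 mM, 50% at 3 mM and 30% at 5 mM. Borrowing the insensitivity reported for overexpressed heteromers would wrongly predict no change. Native TRPM6 only raises the IC50 from roughly 1.5 to 3.2 mM.

2. Use about 3 mM as the reference and 1 mM as the lower level. Working near the IC50 leaves a measurable current with room to grow, here by about 1.7-fold.

3. Match free Mg2+ across solutions, because it is a separate inhibitor that would confound the comparison.

4. Interleave both solutions with nucleotide-free controls, reading the developed current at +80 mV after about 400 seconds. The parameters come from mouse trophoblast stem cells, so titrate and refit if tubule cells depart from them. Expect stronger inhibition where TRPM6 is scarce.

5. Set cell numbers from the amplitudes and variances in the final solutions, because leak and noise make up more of a smaller current.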